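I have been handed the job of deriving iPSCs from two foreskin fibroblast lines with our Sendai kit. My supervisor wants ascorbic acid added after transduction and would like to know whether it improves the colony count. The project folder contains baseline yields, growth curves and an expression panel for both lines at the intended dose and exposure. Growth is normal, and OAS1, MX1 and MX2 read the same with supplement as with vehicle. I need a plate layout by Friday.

My first thought is whether this supplement could cost me the vector. Sendai has to keep replicating its RNA, and an additive that switches on interferon genes, as CM272 does, can leave a run with no colonies. The causal link isn't proven, but with such a compound I would drop it or move to plasmids, since more wells would be unlikely to save me.

The folder already answers that question. All three interferon response genes stay flat in these very cells under the planned treatment, and the cells divide normally. I have no reason to change the vector or hold the work for a separate compatibility pilot.

I will transduce each line as usual and divide it among three supplemented wells and three vehicle wells, noting the number seeded. At around day 30, I will count alkaline phosphatase-positive colonies and divide by that number. I will report the ratio of supplemented to vehicle efficiency for each line, along with the spread between wells. That layout can go to my supervisor today.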